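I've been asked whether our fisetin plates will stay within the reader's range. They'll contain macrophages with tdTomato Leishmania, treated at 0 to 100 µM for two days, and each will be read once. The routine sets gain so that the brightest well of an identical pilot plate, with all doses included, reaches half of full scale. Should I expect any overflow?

Bleaching from repeated scans would be the usual worry, but one read per plate disposes of that.

What catches my eye is two possible emitters sharing a detector, where one's light gets assigned to the other. A protein's supposed tryptophan signal, for example, can include emission that probably comes from ionized tyrosine. Fisetin likewise adds background in macrophages above roughly 30 µM, imitating surviving parasites, which is why its IC50 requires stained amastigote counts.

That error only arises when I translate light into parasites, though. Overflow depends on total brightness, whatever its origin, and the pilot includes every dose, so fisetin's share is already allowed for. With twofold headroom I expect the plates to stay on scale, and I'll set the gain the routine way.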